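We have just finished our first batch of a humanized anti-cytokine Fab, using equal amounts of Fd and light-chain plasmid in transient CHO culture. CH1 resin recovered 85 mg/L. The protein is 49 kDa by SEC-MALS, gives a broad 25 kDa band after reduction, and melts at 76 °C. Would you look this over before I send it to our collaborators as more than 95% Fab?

Most people would add an antigen ELISA and ship it, but a positive signal shows only that some Fab is present. Certain humanized Fd chains escape BiP retention and are secreted as disulfide-linked homodimers, even alongside light chain. These can match every result you list without binding antigen.

1. Start with non-reduced intact LC-MS. Look for Fd–light, Fd–Fd and light–light, calculating each mass as the sum of its chains minus 2 Da per disulfide, with allowance for modifications.
2. Transfect Fd alone and purify it identically. Abundant dimer shows susceptibility and gives you a standard, but does not measure this batch.
3. Resolve the reduced chains and measure the calibrated molar Fd:light ratio, R. If only Fab and Fd dimer are present, the dimer fraction is (R−1)/(R+1). Your 95% claim requires R below about 1.1.
4. If you find dimer, try a fivefold excess of light-chain plasmid, then repeat the mass and binding measurements.

Meanwhile, describe the batch as consistent with Fab, Fd homodimer or a mixture.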